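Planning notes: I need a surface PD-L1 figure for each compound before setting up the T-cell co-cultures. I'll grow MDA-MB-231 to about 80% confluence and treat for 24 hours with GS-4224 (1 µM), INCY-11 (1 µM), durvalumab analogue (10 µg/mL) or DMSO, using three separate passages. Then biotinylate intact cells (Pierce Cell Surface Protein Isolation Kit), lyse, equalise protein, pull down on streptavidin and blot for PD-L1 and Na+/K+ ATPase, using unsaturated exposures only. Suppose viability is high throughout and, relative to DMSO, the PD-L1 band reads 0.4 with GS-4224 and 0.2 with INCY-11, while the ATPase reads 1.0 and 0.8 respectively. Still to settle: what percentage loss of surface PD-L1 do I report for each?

Your figures depend on the pull-down representing the surface, so I first considered whether PD-L1 in the endoplasmic reticulum could contribute. The kit's sulfonated reagent is charged, crosses intact membranes poorly and is quenched or washed away before lysis. With high viability and proper bead washing, internal protein should contribute little. It would need to make up a sizeable part of the remaining band to matter, and would tend to understate the loss.

Compound-induced dimerisation could also shield some lysines from labelling. However, PD-L1 has multiple extracellular lysines and capture needs only one accessible biotin, so shielding is unlikely to explain drops this large. The denaturing blot also avoids the epitope masking that can affect staining of live cells.

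That leaves the ATPase reading of 0.8 with INCY-11. A difference of that size fits ordinary variation in labelling, recovery or loading, which is what the control is there to correct. Even if it were a real effect on the ATPase, your answer would only move from 75% to 80%.

Dividing PD-L1 by ATPase gives 0.4/1.0 = 0.40 remaining for GS-4224 and 0.2/0.8 = 0.25 for INCY-11. Report about 60% loss of surface PD-L1 with GS-4224 and about 75% with INCY-11, at 1 µM for 24 hours, normalised to Na+/K+ ATPase and relative to DMSO.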